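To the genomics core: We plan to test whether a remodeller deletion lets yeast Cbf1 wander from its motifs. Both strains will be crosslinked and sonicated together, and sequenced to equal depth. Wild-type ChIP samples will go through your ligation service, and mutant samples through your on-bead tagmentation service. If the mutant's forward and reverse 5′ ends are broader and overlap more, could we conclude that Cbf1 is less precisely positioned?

Uneven shearing is the natural suspect, but processing the strains together largely deals with that.

Notice instead that you would be reading a protein's spread from the ends of its DNA, after cutting one sample a second time. When ends stand in for position, additional cuts that no longer straddle the target can make a stationary object look mobile.

Here only the mutant meets Tn5. On-bead tagmentation places both strands' ends on both sides of a site, probably because cut pieces stay together, and it favours longer inserts. You would expect that result even if the deletion did nothing, so you could not conclude that Cbf1 wanders.

Please book ligation for both strains, since it gives better positional resolution. We will elute, reverse crosslinks, purify, end-repair, A-tail and ligate to the sonicated ends. Then compare paired-end insert sizes, and plot each strand around isolated motifs in 200 bp and 2 kb windows, before attributing any broadening to the deletion.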